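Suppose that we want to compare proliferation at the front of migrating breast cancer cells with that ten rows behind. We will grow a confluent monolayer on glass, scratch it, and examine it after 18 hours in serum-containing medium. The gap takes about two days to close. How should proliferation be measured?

Early closure need not concern us, since the front will still be advancing at 18 hours.

We are mapping a multistage process in moving cells, where a single score misleads if the stages occupy different places. In 3D strands, cells can replicate at the back and move up in G2, giving leaders the most divisions but the least EdU, while two-colour FUCCI merges the two phases. That finding varies between laboratories and needs checking in strands.

Our cells, however, form a scratched monolayer, where no clear mismatch is seen. The standard assay is appropriate. Add 10 µM EdU for the final 30 minutes, fix, and counterstain nuclei. Compare labelled fractions at the edge and ten rows back across independent cultures.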